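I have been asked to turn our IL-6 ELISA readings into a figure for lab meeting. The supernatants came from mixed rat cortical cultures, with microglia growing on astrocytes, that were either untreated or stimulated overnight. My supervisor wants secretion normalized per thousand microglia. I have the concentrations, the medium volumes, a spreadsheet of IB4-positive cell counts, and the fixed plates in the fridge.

Normally I would divide by the spreadsheet counts, but IB4 can miss ramified microglia against astrocytes while catching round ones. That would shrink my untreated denominator most, inflating baseline secretion and understating any induction.

I will stain the plates for Iba1, count nuclei in positive bodies, and scale to well area. Then I will divide each well's IL-6 amount by that total and multiply by 1,000. IB4 will describe only the round subset. The evidence for this undercount is qualitative, so I will compare both labels in our untreated wells.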